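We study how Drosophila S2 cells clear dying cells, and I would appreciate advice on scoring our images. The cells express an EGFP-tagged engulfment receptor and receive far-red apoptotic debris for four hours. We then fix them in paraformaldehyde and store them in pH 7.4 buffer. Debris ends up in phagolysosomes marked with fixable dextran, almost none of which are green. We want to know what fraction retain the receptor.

Scoring now could count phagolysosomes that contain receptor as empty. EGFP goes dim in acid, and fixing and storing cells at pH 7.4 does not guarantee its recovery.

Before counting, incubate duplicate fixed coverslips for 20 minutes at room temperature in neutral PBS, with or without 0.25 mg/mL saponin. Photograph them in neutral buffer at matching settings, then compare background-corrected green intensity in dextran-marked compartments. If permeabilization reveals GFP, score the permeabilized samples. This pairing matters because leftover acidity is only a suspected cause, and fly cells may behave differently.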